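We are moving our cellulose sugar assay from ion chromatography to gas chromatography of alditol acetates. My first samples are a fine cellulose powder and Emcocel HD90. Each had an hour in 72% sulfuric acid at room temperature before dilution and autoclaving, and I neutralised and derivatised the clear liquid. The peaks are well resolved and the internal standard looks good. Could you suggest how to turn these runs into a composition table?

A table of normalised peaks could understate glucan in the HD90 and overstate its hemicellulose. This coarse, agglomerated grade can partly survive an hour's swelling that suffices for powders of similar crystallinity. Whatever stays solid never reaches either instrument, and your internal standard cannot reveal it.

Prepare fresh hydrolysates from ball-milled, dried powder. Wet triplicate, accurately weighed 5 mg portions with 50 µL of 72% acid and swell for four hours at room temperature. Add 1.45 mL of water, autoclave with sugar recovery standards for an hour at 121 °C, and centrifuge. Look for pellets before derivatising.

Convert each sugar to its total mass in the hydrolysate, multiply by 0.90 for hexoses or 0.88 for pentoses, and divide by dry sample mass and fractional standard recovery. These fractions should total nearly one. Report any gap, which may still be several percent.

Expect considerably more glucose without noticeable xylose or mannose loss. Support for four hours is limited, so confirm this against one-hour tubes, keeping your fine powder as the control.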